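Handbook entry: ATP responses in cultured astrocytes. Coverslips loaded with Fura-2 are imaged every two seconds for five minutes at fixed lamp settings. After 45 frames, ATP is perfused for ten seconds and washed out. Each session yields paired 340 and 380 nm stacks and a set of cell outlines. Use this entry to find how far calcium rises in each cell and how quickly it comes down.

These recordings arise from exciting the dye alternately at two wavelengths, and the resulting signals can fade at different rates. Their ratio then drifts, which subtracting a constant cannot fix. Downward drift shrinks peaks and shortens apparent recovery, while upward drift does the reverse.

1. Align the stacks, subtract background and calculate 340/380. Average over the cell-covered area to reduce noise.

2. Fit D(t) = a·exp(−bt) to the 45 pre-ATP frames, allowing either sign of b. Never include the closing frames, because calcium often remains raised and you would remove real signal. Spontaneous waves in the baseline make this fit unreliable.

3. Extend D to five minutes and calculate Rc(t) = R(t)·D(0)/D(t) from each cell's ratio R, since fading acts multiplicatively.

4. Subtract each cell's corrected pre-ATP mean, omitting values beyond two standard deviations so that outliers cannot shift it.

5. Measure the peak A at tp and fit A·exp[−(t − tp)/τ] to obtain the recovery time τ.

6. Confirm that nonresponding cells stay flat throughout, because this tests the extrapolation.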